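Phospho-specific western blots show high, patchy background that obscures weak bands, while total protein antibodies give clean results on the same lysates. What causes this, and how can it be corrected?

The likeliest cause is milk in the blocker or antibody diluent. Its casein is a phosphoprotein that some phospho-specific antibodies bind. Weak phospho signals also need long exposures, which reveal unevenness that total protein blots never show.

Work through these in order:

1. Replace milk with 5% BSA in TBS with 0.1% Tween 20 (TBST). Dissolve it fully and filter it, since particles cause speckles. Block for one hour, and avoid PBS, whose phosphate can interfere with binding.
2. If you already use BSA, suspect excess or aggregated antibody. Spin the stocks, then try fresh primary at 1:1,000 to 1:2,000 overnight at 4 °C and secondary at 1:10,000.
3. Correct uneven wetting or washing. Keep each membrane submerged and rocking in its own tray, wash four times for ten minutes, and drain excess substrate before imaging.

To tell these apart in one run, compare milk and BSA on duplicate strips, with a secondary-only strip for each. Clearing with BSA implicates milk, background without primary implicates the secondary or handling, and background only with primary in both blockers calls for more dilution or another antibody.

If bands remain faint, use fresh phosphatase inhibitors and load 30 to 50 µg, or immunoprecipitate the target first. Include a stimulated positive control, and probe for phospho before total, since stripping can cost signal.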